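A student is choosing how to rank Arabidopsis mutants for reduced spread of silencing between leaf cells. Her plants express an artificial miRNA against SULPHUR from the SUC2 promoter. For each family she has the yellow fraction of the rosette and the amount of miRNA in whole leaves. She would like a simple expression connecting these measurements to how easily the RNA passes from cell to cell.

Bleaching depends on how much RNA reaches green cells. As a rough model, let P be its abundance in producing cells and R its abundance in receiving cells. With SUC2,

R ≈ P × (v + s),

where v represents delivery through phloem and primary plasmodesmata, and s represents delivery dependent on secondary plasmodesmata. If v is substantial, s can fall sharply while halos remain. Her ranking can therefore miss real movement defects.

To remove v, express the miRNA from ATML1. The nearly colourless epidermis connects to the green mesophyll through secondary plasmodesmata, giving

R ≈ P × s.

Bleaching now depends on s. Viable mutants will rarely have s near zero, so she should seek partial regreening of the blade. Intact target silencing within the epidermis would show that the RNA still works.

Regreening could also reflect lower P, but P and s can fall together. Dividing separates them:

s ≈ R/P = mesophyll miRNA / epidermal miRNA.

She should keep low-abundance candidates whose ratio is below the parent's. Proportionality is an assumption, which she can check with a hemizygous reporter: its ratio should change little.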